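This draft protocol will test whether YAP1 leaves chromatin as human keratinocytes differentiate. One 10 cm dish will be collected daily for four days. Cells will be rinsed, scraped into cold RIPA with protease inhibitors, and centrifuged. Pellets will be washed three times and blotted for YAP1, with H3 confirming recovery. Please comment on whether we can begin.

The draft equates being bound with surviving three washes. Each buffer change carries off whatever has briefly let go, so short-lived associations are undercounted. This is probably why a myosin pulldown can keep its tightest partner yet miss calmodulin, which the working motor needs.

Here H3 would survive regardless, while YAP1 might be stripped even from undifferentiated cells, hiding any later decline. Ordinary fractionation can follow YAP1's exit from the nucleus, but harshly washed chromatin needs crosslinking beforehand. Please revise as follows.

1. Treat rinsed, intact cells with 6 mL of fresh 1 mM DSP crosslinker in PBS for 30 minutes.
2. Quench with 180 µL of 1 M Tris pH 8.0 for 15 minutes.
3. Lyse in reductant-free 6 M guanidine buffer, pellet, and rinse five times.
4. Sonicate in sample buffer with DTT and heat at 70°C for 10 minutes.
5. Since not every lab sees washout, include dishes without DSP, confirm actin removal, and compare with immunofluorescence.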